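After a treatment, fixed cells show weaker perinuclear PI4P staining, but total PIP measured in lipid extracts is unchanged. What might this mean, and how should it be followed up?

The likeliest explanation is a real fall in Golgi PI4P that the bulk measurement misses. The Golgi holds only part of the cell's PI4P, and total PIP usually includes PI3P and PI5P too, so a local loss can be within assay error or offset by a gain elsewhere. Alternatively, the Golgi may have dispersed, or its lipid may have become harder to stain.

I would follow up in this order:

1. Check the Golgi itself. Co-stain for TGN46 or GM130, take z-stacks, and measure mean and integrated PI4P intensity within the marker mask. An intact Golgi with less signal suggests depletion, whereas scattered fragments with the same summed signal suggest reorganisation.

2. Confirm it without fixation. Image low levels of GFP-P4M during treatment. Loss from the Golgi supports real depletion, while an unchanged signal raises the possibility of extraction or masking in fixed cells. A response within minutes favours a direct effect on lipid turnover.

3. Look for a compensating rise in other pools. Purified, dye-labelled SNAP-P4C shows the Golgi, endosomes and plasma membrane in the same cell. Fix in warm 4% formaldehyde with 0.2% glutaraldehyde, then stain with 500 nM probe in 0.5% saponin on ice. Anti-PI4P antibody shows mainly the plasma membrane under those conditions, so it needs parallel coverslips for the Golgi and endosomes, using 2% formaldehyde and 20 µM digitonin at room temperature.

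4. Test the sensitivity of the extract assay. Inhibit PI4KIIIβ, for example with 250 nM to 1 µM PIK93 for 30 minutes, and run both measurements. If staining falls while total PIP barely moves, you have reproduced the discrepancy with a known Golgi perturbation.

5. If the loss holds up, look for the mechanism. Reduced Golgi recruitment of PI4KIIIβ or Arf1 suggests less synthesis. Rescue by the OSBP inhibitor OSW-1, at about 20 nM, is consistent with increased consumption, provided you compare it with OSW-1 alone.

Keep imaging settings identical and compare at least three independent experiments. If you still need biochemical confirmation, use isomer-resolving mass spectrometry, ideally on a Golgi-enriched fraction.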